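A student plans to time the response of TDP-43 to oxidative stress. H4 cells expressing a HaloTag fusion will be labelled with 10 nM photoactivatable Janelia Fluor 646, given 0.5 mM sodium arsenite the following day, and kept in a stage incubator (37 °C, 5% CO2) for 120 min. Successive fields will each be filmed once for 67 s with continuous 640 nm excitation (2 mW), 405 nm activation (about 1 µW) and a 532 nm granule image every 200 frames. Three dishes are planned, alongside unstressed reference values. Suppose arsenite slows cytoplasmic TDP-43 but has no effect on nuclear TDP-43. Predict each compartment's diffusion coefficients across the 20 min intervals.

The signal begins as dye bound covalently to HaloTag-TDP-43. Overnight, free dye washes out and some labelled protein is replaced by unlabelled protein, which reduces track numbers without changing mobility. Violet light then activates a sparse subset, and each molecule is followed until it bleaches or leaves focus. Fast molecules escape sooner, so the final coefficient favours slow ones. That bias applies to the reference too, and it would alter the size of a change without creating one in an unaffected compartment.

During illumination, some energy goes into reactive oxygen species, so imaging might itself slow TDP-43. To mimic the time course, however, damage would have to accumulate across the dish. Each field is filmed only once, so late cells receive essentially the same dose as early and reference cells. The 640 nm light is weakly absorbed by cells, the 405 nm power is tiny, and the green exposures are intermittent. Two hours at 37 °C and 5% CO2 is also ordinary culture, provided evaporation is limited. Neither is likely to rival 0.5 mM arsenite, and filming the unstressed reference over the same period would confirm that.

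Finally, tracks are assigned to compartments. Nuclear TDP-43 is abundant, and granules can lie beside the nucleus, so misassignment could blur the two readings. A substantial share of tracks would have to be misplaced, which is unlikely with sensible boundaries. Shuttling is far too slow to mix compartments within a track.

Under the stated supposition, nuclear diffusion coefficients should stay at their unstressed value, within scatter, through all six intervals. Cytoplasmic coefficients should start near their own reference in the first 20 min, then fall, probably becoming clearly lower by roughly 20 to 60 min as granules form, and continuing down or levelling off towards 120 min. The exact size and timing are what the experiment will measure.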